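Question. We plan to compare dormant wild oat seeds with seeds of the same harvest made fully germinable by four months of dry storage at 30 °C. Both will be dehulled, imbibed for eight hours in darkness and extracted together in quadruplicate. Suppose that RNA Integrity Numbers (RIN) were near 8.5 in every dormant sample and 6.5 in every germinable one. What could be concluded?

Model answer. The groups receive one test after different pasts, and living material often carries its past into a measurement. A yeast promoter that is strong in cells raised on ethanol, for example, is weak in cells that turn to ethanol after exhausting glucose.

Here the past includes months of warmth, so blaming the extraction could waste sound samples, while crediting dormancy release would ignore storage.

In red rice, similar afterripening lowers RIN by about two units despite full germination, and early imbibition does not restore it. Storage damage is a probable cause, although seeds preparing to germinate also break down transcripts. The oat result would therefore suggest a treatment effect that is confounded with dormancy status and unlikely to yield to re-extraction. Keep the samples and use one library method that tolerates RIN 6 for both groups. Also imbibe seeds for several days at a temperature too low for germination, to see whether the gap persists in oats.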